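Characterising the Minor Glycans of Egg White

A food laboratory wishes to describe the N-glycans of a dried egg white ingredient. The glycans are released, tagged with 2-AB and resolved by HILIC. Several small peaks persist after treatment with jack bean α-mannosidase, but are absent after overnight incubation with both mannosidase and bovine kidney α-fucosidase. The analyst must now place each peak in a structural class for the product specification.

The customary reading credits each disappearance to the enzyme last added, but this assumes that the preparation has only one activity. Fucosidase purified from kidney may contain β-N-acetylglucosaminidase at up to about 0.2%. Once this removes a protective GlcNAc, mannosidase can attack the arm beneath. Hybrid and truncated complex glycans may then be misclassified as fucosylated.

Two further measurements are therefore required. First, treat a separate portion with glucosaminidase and run it alongside undigested, mannosidase-only and fucosidase-only portions. Sensitivity to glucosaminidase, together with full or partial resistance to mannosidase, identifies terminal GlcNAc. Second, determine composition by mass spectrometry, in which a fucose residue contributes 146.06 Da and a GlcNAc residue 203.08 Da. Classify a peak as fucosylated only when its mass supports this, and report its abundance from the undigested portion.

Contamination is a probable cause of such losses rather than a demonstrated one, and preparations vary. A lot that leaves a fucose-free, GlcNAc-terminated standard intact under matching conditions gives much less reason for concern.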